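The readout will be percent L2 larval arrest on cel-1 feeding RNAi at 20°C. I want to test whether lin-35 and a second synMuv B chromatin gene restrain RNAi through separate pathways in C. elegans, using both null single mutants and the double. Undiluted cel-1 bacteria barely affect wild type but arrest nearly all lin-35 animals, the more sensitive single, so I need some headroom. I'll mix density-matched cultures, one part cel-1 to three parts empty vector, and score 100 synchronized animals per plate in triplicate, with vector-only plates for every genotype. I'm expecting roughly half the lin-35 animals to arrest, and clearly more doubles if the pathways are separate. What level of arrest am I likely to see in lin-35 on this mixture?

Half arrest on this mixture requires a fourfold dilution to land near the midpoint of the lin-35 dose response. The only known point is nearly complete arrest on undiluted bacteria. That would be seen if the midpoint lay at quarter strength, but equally if full strength only just cleared a sharp threshold.

Arrest is likely to have such a threshold, because larvae keep developing until the CEL-1 capping enzyme falls below what growth requires. For illustration, take undiluted arrest as 95%, or odds of 19 to 1. If the odds scale with the square of dose, quarter strength gives about 54% arrest. With the third power it gives 23%, and with the fourth, 7%. The expected half thus depends on a particular, unmeasured slope.

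Alternatively, lin-35 could be so far into saturation that dilution changes little. That is not excluded, but the barely affected wild type and the few lin-35 escapers suggest a weak trigger with little reserve. The endpoint also has a deadline, since animals depleted more slowly may pass L2 and be scored as unarrested even if they later stall. Both considerations favour a steep fall.

This matters for the comparison. If both singles sit near zero, strong arrest in the double would still be informative, but a truly more sensitive double could also fall below threshold and falsely suggest a shared pathway. Triplicates and vector-only plates address sampling noise and background arrest, but cannot rescue a dose that is too low.

The best expectation is therefore well under half of lin-35 animals arresting, quite possibly almost none, although no exact figure follows from one dose. Before the full comparison, titrate lin-35 on 100%, 75%, 50%, 25% and 12.5% cel-1 bacteria, then test all genotypes on the mixture giving closest to half arrest.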